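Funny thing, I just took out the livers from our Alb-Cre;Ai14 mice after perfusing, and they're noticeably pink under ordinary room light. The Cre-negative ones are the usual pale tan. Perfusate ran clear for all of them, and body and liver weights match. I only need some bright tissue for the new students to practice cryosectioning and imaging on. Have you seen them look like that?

That pink is expected for Alb-Cre;Ai14. Nearly every hepatocyte makes so much tdTomato that you can see it in room light once the blood is cleared. With tan controls and matching weights, nothing sounds wrong, and they'll make great practice tissue.

- Postfix small pieces in 4% PFA for four hours to overnight at 4°C, sink them in 30% sucrose, and freeze in OCT.
- Cut 10 to 15 µm sections at about -15°C, warming slightly if they shatter.
- Add DAPI and image the native fluorescence, starting with very short exposures because it saturates easily.

Embed a Cre-negative piece in the same block so the students can compare real signal with liver's considerable autofluorescence.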